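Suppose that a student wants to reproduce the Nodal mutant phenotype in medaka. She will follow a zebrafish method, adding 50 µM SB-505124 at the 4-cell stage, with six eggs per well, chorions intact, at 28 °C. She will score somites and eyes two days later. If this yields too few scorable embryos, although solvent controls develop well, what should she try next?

The method carries two settings across a species boundary: how much to give, and when. Either may fail to transfer, and if the starting age is unsuitable, even a careful dilution series can miss the working condition.

Her natural next move, lowering the dose at the 4-cell stage, runs that risk. Medaka reportedly disintegrate when treated before the blastula stage, although nobody knows why. She might wrongly decide that the compound is unusable in this fish.

She should postpone treatment as well as reduce it. The eggs should grow without inhibitor to the blastula stage (stages 10–11, about 6–8 hours), confirmed under the microscope. She should then add just 7.5 µM, before gastrulation, and leave it in. The expected embryos are intact, with missing somites, severe nervous system defects and often cyclopia. If the defects are weak, she should adjust the concentration while keeping the blastula start.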